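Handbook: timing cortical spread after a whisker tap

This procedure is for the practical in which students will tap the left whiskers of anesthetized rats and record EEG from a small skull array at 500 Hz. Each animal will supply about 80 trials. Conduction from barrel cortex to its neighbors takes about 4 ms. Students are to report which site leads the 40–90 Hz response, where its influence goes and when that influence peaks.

1. Read the sampling rate before choosing a fit. In evoked rat EEG at 1000–2000 Hz, a General Linear Kalman Filter fitted to all trials together with typical constants fails to single out the driver. These recordings are at 500 Hz, where the ordinary joint fit recovers the driver, its targets and a plausible latency.

2. Set the model order to two. Samples are 2 ms apart, so two lags cover the 4 ms conduction delay.

3. Set both adaptation constants between 0.02 and 0.05. They govern how quickly the coefficients can change, and this range suits joint fitting at this rate.

4. Fit all of an animal's trials jointly. Separate fits to each trial adapt more slowly and would give less accurate peak times, which students need here.

5. Compute squared partial directed coherence at 40–90 Hz. Sum each site's outgoing connections, because total outflow is what ranks the candidate drivers.

6. Compare the leading site's peak time with known whisker physiology as a routine check, and report the source, targets and latency from the joint fit.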